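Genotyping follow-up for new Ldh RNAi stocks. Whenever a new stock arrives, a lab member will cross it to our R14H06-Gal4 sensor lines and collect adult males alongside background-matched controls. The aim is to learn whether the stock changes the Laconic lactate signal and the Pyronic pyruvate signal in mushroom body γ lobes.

1. Fix PBS-dissected brains of both genotypes identically, in ice-cold 4% paraformaldehyde for 30 to 45 minutes. Both sensors still separate genotypes afterward, so live imaging is unnecessary.
2. Mount, excite at 458 nm, and unmix background and autofluorescence, which contaminate the ratio.
3. Average YFP/CFP per lobe. Higher means less metabolite, so Ldh knockdown raises Laconic's γ ratio and lowers Pyronic's.
4. Measure the Ldh-poor α lobes to control for uniform optical artifacts.
5. Record a relative difference in fixed tissue, since resting levels require living flies.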